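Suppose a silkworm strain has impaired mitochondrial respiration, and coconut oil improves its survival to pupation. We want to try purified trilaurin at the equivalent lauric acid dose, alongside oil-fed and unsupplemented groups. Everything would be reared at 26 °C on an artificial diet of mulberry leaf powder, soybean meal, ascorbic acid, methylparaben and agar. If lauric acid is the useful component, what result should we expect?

Your prediction depends on whether the base diet treats both supplements alike. Giving everyone the same ingredient only cancels its effect if that effect is independent of treatment. Where it wears on an existing defect, an animal may cope with it alone, yet struggle once a slightly harsh preparation is added. The extra deaths then offset the lives saved.

Methylparaben, which fly workers call nipagin, can harm mitochondria, and those are your strain's weak spot. Trilaurin would be the possibly harsh preparation. So even if your hypothesis is right, its result could fall anywhere from full rescue to none, with any masking pushing you towards wrongly dismissing lauric acid. I can't be more definite for silkworms. The evidence comes from a single fly mutant, and even there combined mitochondrial stress is only a proposed explanation.

In those flies, this preservative can hide a purified fat's benefit on the very food where the whole oil rescues. Check for that before you reformulate or abandon anything. Make the diet with and without methylparaben, and run your three groups on each, in both the impaired strain and a healthy one. Five independent trays of 25 hatchlings per condition is a reasonable start. Keep the food fresh and record spoilage. Calculate trilaurin's gain over no supplement on each diet, then estimate the difference between those gains and its uncertainty, with trays as replicates. If masking is occurring, the gain should be greater without methylparaben.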